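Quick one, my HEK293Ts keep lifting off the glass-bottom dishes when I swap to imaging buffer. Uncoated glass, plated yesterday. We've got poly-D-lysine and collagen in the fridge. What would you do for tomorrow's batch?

Use the poly-D-lysine. HEK293Ts grip bare glass poorly, and coating usually solves it.

Cover the glass with 0.1 mg/ml in sterile water, about 200 to 300 µl for a 14 mm well, and leave it for an hour at room temperature. Rinse three times with sterile water, since free polymer is toxic, then dry in the hood. Plate today if you're imaging tomorrow, aiming for 50 to 70% confluence, because dense cultures peel off as a sheet. Around 300,000 cells per 35 mm dish is a reasonable start.

Warm the imaging buffer to 37°C and check that it contains calcium and magnesium, roughly 1 to 2 mM and 1 mM respectively. Cold or calcium-free buffer can lift them even from coated glass. Skip the vacuum aspirator, leave the central well covered, and do three partial exchanges, pipetting slowly against the wall. Give them ten minutes to settle before imaging.

If they still lift, allow 48 hours after plating or try the collagen, assuming it's type I, at 50 µg/ml in 20 mM acetic acid for an hour, followed by PBS rinses. Collagen is also good for cultures lasting several days. As insurance for tomorrow, plate a spare dish in phenol red-free medium with HEPES so you can image without swapping at all.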